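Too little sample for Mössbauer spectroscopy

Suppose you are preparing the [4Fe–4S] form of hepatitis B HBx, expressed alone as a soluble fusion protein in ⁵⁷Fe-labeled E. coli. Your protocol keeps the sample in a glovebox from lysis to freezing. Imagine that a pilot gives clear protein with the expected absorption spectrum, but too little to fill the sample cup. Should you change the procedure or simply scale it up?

A spectrum reflects whichever cluster survives purification, so any change must preserve the form you want. Working in air helps with His-tagged mouse ISCA1, which can precipitate anaerobically, although its loading and transfer differ among labs and need checking locally. Your target, however, is [4Fe–4S] HBx. Air can convert that cluster to [2Fe–2S] while leaving the protein loaded, so even a better yield could be the wrong species. Grow more cells, confirm that the larger batch's spectrum matches the pilot's, and keep every step from lysis to freezing anaerobic.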